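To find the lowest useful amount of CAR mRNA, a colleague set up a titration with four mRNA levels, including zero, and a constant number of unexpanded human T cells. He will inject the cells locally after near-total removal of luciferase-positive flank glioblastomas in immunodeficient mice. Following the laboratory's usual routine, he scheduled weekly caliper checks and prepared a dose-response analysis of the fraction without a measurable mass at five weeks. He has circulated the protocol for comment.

His curve could be flat even if mRNA dose matters greatly. In this setting, the zero-mRNA cells may themselves eliminate some 80–100% of tumors. He should make burden over days 2–8 the primary response, ahead of most CAR-independent regression. Calipers cannot resolve such small remnants, so he needs bioluminescence at baseline and every two days, comparing log changes with the same donor's zero-mRNA group. A five-day expansion may reduce background clearance. Because the evidence is slim, particularly for timing with unexpanded cells, a pilot should confirm the window.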